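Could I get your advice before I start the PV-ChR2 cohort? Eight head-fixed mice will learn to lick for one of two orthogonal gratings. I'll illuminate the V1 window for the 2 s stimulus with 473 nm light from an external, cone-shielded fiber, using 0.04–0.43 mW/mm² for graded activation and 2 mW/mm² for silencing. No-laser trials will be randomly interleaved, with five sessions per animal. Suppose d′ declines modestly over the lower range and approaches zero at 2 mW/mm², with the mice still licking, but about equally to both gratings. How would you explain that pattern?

Let's start with what the light should do. PV cells inhibit nearby pyramidal cells, so weak activation lowers V1's response to the gratings and strong activation largely removes it. Before we credit that circuit, though, we should ask whether blue light alone could give the same curve.

Could we be heating the cortex? If we assume a 3 to 4 mm window, 2 mW/mm² delivers roughly 15 to 25 mW over a broad area. For 2 s, with dark intervals between exposures, we'd roughly expect a few tenths of a degree, and much less over the lower range. That might nudge firing rates, but abolishing an easy discrimination would take a far larger disturbance. Any heat lingering between trials would also affect the interleaved no-laser trials.

Could the mice see the laser? The cone blocks the direct route to the eyes, and blue light is strongly absorbed and scattered on its way through the head. A faint glow might be detectable, but to erase the difference between orthogonal gratings it would have to swamp the display or thoroughly distract the animal. That is unlikely with an intact shield. We can check the seal in the dark, and an opsin-negative mouse at the top power would test both light effects directly.

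Now we look at the licking. If the mice were immobilized or had lost interest, hits and false alarms would both fall toward zero. Here they keep responding, but their responses no longer depend on orientation, which is what we expect from an animal that is guessing.

So we'd explain the pattern as dose-dependent suppression of V1 by PV interneurons. Low powers modestly weaken the orientation signal, and 2 mW/mm² leaves too little to guide the choice. The mice can still lick, but they need activity in the illuminated cortex to tell the gratings apart.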